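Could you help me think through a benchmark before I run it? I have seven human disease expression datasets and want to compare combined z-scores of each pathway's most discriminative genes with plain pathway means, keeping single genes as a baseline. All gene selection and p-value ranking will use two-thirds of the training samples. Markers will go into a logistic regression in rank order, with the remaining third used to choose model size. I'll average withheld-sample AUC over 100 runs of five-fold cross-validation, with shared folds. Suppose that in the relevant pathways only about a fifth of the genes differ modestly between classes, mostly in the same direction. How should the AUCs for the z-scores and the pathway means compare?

Start with what averaging does to these genes. If ten of fifty each shift by d standard deviations, with independent noise, combining those ten gives a separation of about 3.2d, while averaging all fifty gives about 1.4d. For an illustrative d of 0.4, that means single-marker AUCs of roughly 0.81 and 0.66. Standardising also stops highly variable genes from dominating, and the mostly shared direction limits cancellation.

The selection step does more than remove uninformative genes, because it also admits lucky ones and makes the selected scores' training p-values optimistic. Using only two-thirds of the training samples adds to that noise. However, the remaining third chooses model size on fresh data, and the withheld fold is untouched, so the final AUC is not inflated. To erase the advantage, selection would have to recover few of the real genes. That could happen in a very small dataset with faint effects, but more usually it will just shrink the ideal gap.

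The ranking and regression steps could also favour one marker type. Adding markers in p-value order can admit redundant, overlapping pathways, and logistic regression can become unstable with many correlated inputs. Both pathway methods face those problems, though, and the validation step limits model size for each. Rescaling a marker doesn't change an unpenalised logistic fit's predictions, and the regression cannot recover informative genes once they have been averaged with noise. These choices would have to offset up to a twofold difference in separation, which is unlikely. Shared folds simply make the comparison paired.

I'd expect the selected-gene z-scores to beat plain pathway means on average and in most of your seven datasets. My rough estimate is a few hundredths to a tenth of an AUC unit, with ties or occasional reversals in the smallest or weakest datasets. The benchmark is reasonable to run as planned.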